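Fura-2 is excited at 340 and 380 nm, and the ratio of the two signals reports calcium. I'd assumed that fading cancelled out, but I read that each signal can fade at its own rate, so even a resting cell's ratio wanders. Evidently a nuisance divides out only if it scales both measurements equally.

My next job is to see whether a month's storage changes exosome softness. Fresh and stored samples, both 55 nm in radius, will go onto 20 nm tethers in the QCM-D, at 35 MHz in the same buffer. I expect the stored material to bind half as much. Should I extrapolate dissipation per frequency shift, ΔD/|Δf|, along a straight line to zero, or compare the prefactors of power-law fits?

My two channels are ΔD and |Δf|, and my nuisance is coverage. With tethered particles, |Δf| scales with its first power and ΔD with about its 0.85 power. That leaves |Δf|^−0.15 in the ratio, so half the binding reads about 11% higher, and I could report softening that never happened.

Fura-2 drift can be fitted on a baseline before the stimulus. I have no meaningful ratio before binding, so I must model the binding phase itself. There's also no reachable plateau at low coverage, so an intercept, though fine for directly adsorbed particles, would depend on my fitting window.

I'll use the prefactors. After zeroing just before capture, I'll bin the points above noise and check for log–log slopes near 0.85. Then I'll calculate ln a as the mean of ln ΔD − 0.85 ln |Δf|, and compare a between fresh and stored samples.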